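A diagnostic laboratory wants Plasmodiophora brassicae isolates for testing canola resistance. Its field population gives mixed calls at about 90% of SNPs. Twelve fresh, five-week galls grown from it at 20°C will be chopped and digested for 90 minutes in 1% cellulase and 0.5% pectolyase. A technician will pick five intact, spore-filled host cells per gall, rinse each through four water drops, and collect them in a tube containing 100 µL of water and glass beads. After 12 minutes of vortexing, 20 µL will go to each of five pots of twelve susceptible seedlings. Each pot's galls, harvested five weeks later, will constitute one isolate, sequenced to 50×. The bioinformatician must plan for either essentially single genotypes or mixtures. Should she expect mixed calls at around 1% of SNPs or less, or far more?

A mixed call appears whenever reads at a site carry two alleles at appreciable frequency. Sequencing error, host reads and collapsed repeats can all produce that signal, but after ordinary filtering they should leave only a small background. Resting spores are haploid, so a true single genotype should sit near that background. The question is how many genotypes reach each pot and contribute to its galls.

Rinsing removes loose spores from the outside of each picked cell, and it is plausible that one cell contains much less diversity than the field population. However, the cells are collected in a common tube and broken open together before the suspension is divided. Five cells and five pots therefore do not mean one cell per pot. Each 20 µL portion samples the spores of all five cells, or of all sixty if the twelve galls share a tube. Even perfectly clonal cells would yield a mixed inoculum unless they all carried the same genotype.

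With one tube per gall, that could happen if each gall were clonal. These galls arose from a highly mixed population, though, and a root can be infected many times, so nothing in the procedure ensures it. Poor breakage might leave some cells intact, but twelve minutes with glass beads should disperse many spores. Infection could impose a bottleneck, yet each isolate pools the galls from as many as twelve plants, and susceptible hosts offer no strong resistance filter. A single genotype would have to dominate the whole pot.

Nor is the sequencing likely to hide the mixture. At 50× pathogen coverage, an allele at 20% gives about ten reads, and just two well-represented genotypes produce mixed calls wherever they differ.

She should plan for mixtures, with far more than 1% mixed calls and plausibly tens of percent, using an analysis based on allele frequencies. Confidence in that direction is high, although the level is uncertain and an occasional isolate may be nearly uniform.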